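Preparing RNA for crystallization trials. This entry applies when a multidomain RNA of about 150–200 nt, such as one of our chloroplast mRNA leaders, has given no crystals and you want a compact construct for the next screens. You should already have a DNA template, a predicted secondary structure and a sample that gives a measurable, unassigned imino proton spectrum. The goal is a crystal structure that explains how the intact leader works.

A misfolded fragment may crystallize perfectly well, so establish the ends by NMR first. Predictions, even with probing data, can invent or omit helices.

1. Record a full-length 1D imino reference. Start with 20 mM MES, pH 6.0, and 50 mM NaCl at 298 K, since mild acidity exposes more noncanonical signals. Keep conditions fixed so that differences reflect the cuts.

2. Take 10, 20, 30 and 40 nt off both ends together, continuing to the region of interest. Include nucleotides added for transcription in your records, because they can pair too.

3. List gained and lost peaks for every fragment. One clear gain suggests non-native pairing. Flank peaks may go, but core peaks must stay. Provisionally call a peak core if any shorter fragment has it at the reference position.

4. Mix the existing primers to make asymmetric fragments at 10-nt intervals, including fragments shorter than those that failed. Never skip this step. The remnant of a severed helix can probably capture a new partner, so cutting further may restore the fold. Returning native peaks mark a promising end.

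5. Scan between neighbours that bracket a change, such as a longer one with extra peaks and a shorter one with missing peaks. Do this even when neither passes. Fix one end and extend the shorter fragment by single nucleotides, then try shortening the opposite end. One or two terminal residues can stabilize a distant hairpin, so steps of 2–3 nt can jump over the answer.

6. Select the shortest fragment with all core peaks and no additions. Overlay its imino NOESY on the parent's and test activity where possible before setting trays. Only now use models, consistent with the observed noncanonical pairs, for assignment.

Support for this procedure is narrow and limited to magnesium-free conditions, so repeat the comparison if your screens contain magnesium. Matching iminos do not prove matching tertiary structure, and a single-domain RNA may have no separable core.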